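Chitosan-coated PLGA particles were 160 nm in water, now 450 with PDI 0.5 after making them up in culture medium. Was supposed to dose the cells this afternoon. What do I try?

Most likely the chitosan has lost its charge at pH 7.4, and the salt has screened what remains. Start again from the water stock, since these aggregates rarely redisperse fully.

1. Check that the stock still reads about 160 nm, and run medium alone. Serum contributes small peaks that can inflate PDI, particularly with dilute particles.
2. Coat the particles with protein before they meet salt. Add stock dropwise to an equal volume of sterile BSA in water, around 10 mg/mL, while mixing, and leave for 10 to 15 minutes.
3. Add this to complete medium just before dosing. Use properly equilibrated medium, because bicarbonate turns it alkaline on the bench.
4. In parallel, try plain stock added to complete medium with rapid mixing, avoiding any concentrated intermediate in PBS or serum-free medium.
5. Size both at your top dose, immediately and after 30 minutes at 37 °C. I would accept a stable 180 to 250 nm with PDI below about 0.3, as adsorbed protein adds some size.

If only the top dose aggregates, drop it today. If everything does, a 1 to 2 hour exposure in HBSS buffered with MES to pH 6.5 can work for uptake, provided your cells tolerate it and you include a matched vehicle control. For longer exposures, postpone, because settling aggregates change the delivered dose.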